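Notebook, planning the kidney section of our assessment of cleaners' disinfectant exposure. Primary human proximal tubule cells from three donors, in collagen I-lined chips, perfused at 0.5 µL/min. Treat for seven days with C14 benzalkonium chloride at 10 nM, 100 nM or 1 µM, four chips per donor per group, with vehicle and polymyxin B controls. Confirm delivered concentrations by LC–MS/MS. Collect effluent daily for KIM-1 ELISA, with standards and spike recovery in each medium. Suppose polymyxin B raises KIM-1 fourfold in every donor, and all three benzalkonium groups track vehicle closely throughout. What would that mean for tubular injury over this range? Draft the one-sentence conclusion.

A flat result would first make me wonder whether the cells ever saw the compound. C14 benzalkonium is a cationic surfactant that sticks to tubing and chip surfaces, and 0.5 µL/min gives it ample opportunity. But I am measuring delivered concentrations, so I can state the range actually achieved. Interference with the ELISA is covered by spike recovery in each medium. Unresponsive donors would also be excluded, since polymyxin B raises KIM-1 fourfold in all three.

That leaves the question of whether benzalkonium injury has to produce the same signal. KIM-1 in effluent requires cells to make the protein and shed its ectodomain, so it is a biological response rather than a direct count of damaged cells. Polymyxin B shows that this response works for polymyxin B. A lipophilic cation can accumulate in mitochondria and inhibit respiration well below the concentration that dissolves membranes, and cells short of ATP might deteriorate without increasing KIM-1 synthesis or shedding. Seven days at up to 1 µM makes that plausible enough to matter.

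Daily sampling helps, because I am unlikely to miss a transient peak, and wholesale cell loss should eventually pull KIM-1 below vehicle. Close tracking therefore argues against destruction of the tubule, provided baseline is comfortably measurable. It says much less about partial loss, where fewer cells each shedding more could give the same total, or about living cells with impaired metabolism. Nothing in my plan looks at the cells themselves.

I will add one terminal measurement on the existing chips, cellular ATP against matched vehicle, since either cell loss or energy failure should lower it. I would be confident about the biomarker result, but unsure about absence of injury until I had that. On KIM-1 alone, my sentence will read: “Seven days of C14 benzalkonium chloride at nominally 10 nM to 1 µM did not increase KIM-1 release from proximal tubule chips from three polymyxin B-responsive donors, although injury without a KIM-1 response was not excluded.”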